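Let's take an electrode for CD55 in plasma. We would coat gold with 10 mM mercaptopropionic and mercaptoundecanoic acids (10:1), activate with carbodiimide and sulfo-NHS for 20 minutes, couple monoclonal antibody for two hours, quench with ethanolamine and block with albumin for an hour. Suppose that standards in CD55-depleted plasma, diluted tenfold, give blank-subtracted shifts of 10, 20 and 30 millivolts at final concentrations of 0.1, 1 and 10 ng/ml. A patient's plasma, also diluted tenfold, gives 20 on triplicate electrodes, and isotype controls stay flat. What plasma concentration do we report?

I'll follow an antibody onto this surface. It meets esters formed during twenty minutes of activation, and over two hours it attaches through whichever lysines touch them. It may land with a binding arm pinned down, and then ethanolamine caps the remaining esters and albumin settles around it for an hour. Could it end up unable to bind? Some molecules surely will, but the sparse long thiols offer raised attachment points, and these are mild aqueous steps. To spoil the assay, the loss would have to leave too few sites for a graded response. The standards rise by a steady 10 millivolts per decade while the isotype controls stay flat, so enough sites survive. Any inactive fraction is already built into the calibration.

Now I'll follow the patient's CD55. It leaves plasma for a tenfold dilution, waits in a solution still rich in protein, and diffuses to the electrode. It is a fairly sturdy, disulfide-bonded molecule, and the surrounding protein limits its loss to tube walls. Could plasma components mask it or shift the potential themselves? A background difference of about 3 millivolts would produce a twofold error, so that matters in principle. However, the standards experience the same tenfold-diluted plasma, the blank is subtracted, and patient-specific sticking should show on the isotype electrodes. I see no sign of such an offset here.

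The patient's 20 millivolts falls on the middle standard, so I need no extrapolation and am not on a plateau. That corresponds to 1 ng/ml at the electrode. Because the standards are stated as final concentrations, I multiply by ten once for the dilution. I would report about 10 ng/ml CD55 in the original plasma.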